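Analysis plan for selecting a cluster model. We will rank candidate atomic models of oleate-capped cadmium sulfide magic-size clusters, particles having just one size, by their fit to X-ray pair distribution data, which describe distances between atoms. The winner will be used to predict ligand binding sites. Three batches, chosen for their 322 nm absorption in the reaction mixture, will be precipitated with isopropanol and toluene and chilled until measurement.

Fitting a mixture could select the wrong model and misplace every binding site. Such clusters sometimes form ordinary quantum dots during this purification, and cooling switches them toward a structure absorbing at 311 nm. Since laboratories report differing outcomes, we will compare each mixture's spectrum with freshly redispersed powder after purification, chilling and measurement. Switching will prompt revised storage. Absorption beyond both peaks will prompt an attempt at faster drying, whose benefit is unconfirmed, or synthesis with phenylacetic acid, followed by rechecking and separate modeling. Only batches with unchanged spectra will enter the ranking.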